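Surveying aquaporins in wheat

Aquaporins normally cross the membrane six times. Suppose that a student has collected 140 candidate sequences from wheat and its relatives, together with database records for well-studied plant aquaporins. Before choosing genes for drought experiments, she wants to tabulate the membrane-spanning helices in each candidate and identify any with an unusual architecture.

The usual approach is to run whichever predictor tops a general benchmark, but that score averages over dissimilar proteins. Relatives share their awkward features, so a program that misreads one aquaporin may misread most of them. Using homolog profiles is no guarantee against this.

Accuracy must be measured within the family. Run several different algorithms on well-characterized members of every large subfamily, and calculate the fraction of proteins each gets right.

Curated annotations suffice for a descriptive table, although many are predictions. For the remaining candidates, transfer experimental topology from homologs with over 40% identity, over 80% of the query's length and all helices aligned. Give that evidence a weight of about 20, and each predictor its measured fraction. At every residue, divide the weight favoring each label by the total, and constrain a topology hidden Markov model with these values. Examine departures from six individually.

Experience with this problem comes from G protein-coupled receptors and older programs, and varies between laboratories. The student's reference proteins will show whether it affects aquaporins.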